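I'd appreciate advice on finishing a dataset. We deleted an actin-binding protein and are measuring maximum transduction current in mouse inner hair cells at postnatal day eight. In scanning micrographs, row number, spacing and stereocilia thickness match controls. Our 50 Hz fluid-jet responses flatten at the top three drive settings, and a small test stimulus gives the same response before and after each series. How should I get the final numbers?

Use the recordings you have. A sinusoid can underestimate the maximum when surplus or thickened rows move poorly and come apart under harder driving. Your micrographs show normally built bundles, and the responses saturate without lasting loss, so there is no reason to add an offset step.

For each cell, average the peak-to-peak current over cycles at the lowest saturating drive. Apply your usual leak and series-resistance criteria. Then compare genotypes at matched cochlear position and holding potential, accounting for cells that came from the same animal.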